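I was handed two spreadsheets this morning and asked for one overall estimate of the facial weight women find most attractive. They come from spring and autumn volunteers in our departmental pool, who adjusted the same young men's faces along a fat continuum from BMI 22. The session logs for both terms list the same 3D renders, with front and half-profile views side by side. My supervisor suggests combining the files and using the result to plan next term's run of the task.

Before merging, I ask myself what could make a combined mean misleading. Mixing frontal photographs with two-view 3D would do it, because photographs tend to be set about a unit and a half lighter. The average would then depend on the mixture and could suggest slimming that only one display produces.

The logs settle that question. Everyone saw identical renders from the same two angles, and next term's volunteers will do that task too. Only the raters and the term differ, and I expect little movement between groups drawn from one pool. I can combine the files without an offset.

I will average the trials for each woman, take a routine look at the two terms' distributions, and calculate the overall mean and confidence interval. Then I will compare it with 22. If it sits near the midpoint, I will look at whether individual settings cluster there or scatter across the slider. I will report the pooled value as the estimate for this 3D display and use it directly for planning.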